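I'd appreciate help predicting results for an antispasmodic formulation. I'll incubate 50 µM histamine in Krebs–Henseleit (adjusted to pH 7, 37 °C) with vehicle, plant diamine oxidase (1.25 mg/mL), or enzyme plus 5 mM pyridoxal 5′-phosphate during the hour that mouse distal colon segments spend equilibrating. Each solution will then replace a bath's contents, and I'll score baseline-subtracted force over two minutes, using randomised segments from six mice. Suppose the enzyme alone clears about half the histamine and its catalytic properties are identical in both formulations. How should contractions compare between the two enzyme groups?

The colon responds to the free histamine left after incubation, however the rest disappeared. Pyridoxal 5′-phosphate (PLP) is an aldehyde that forms a Schiff base with histamine's amine, which can then cyclise onto the imidazole ring to give a stable adduct. With a hundredfold excess of PLP and an hour at 37 °C, this could remove much of the roughly 25 µM that the enzyme would leave. You would therefore expect weaker contractions even with no enzyme present.

PLP at 5 mM might also affect the muscle directly or bind some calcium. That is probably secondary, and your pH adjustment deals with its acidity provided you adjust after adding it.

I expect clearly smaller contractions with enzyme plus PLP than with enzyme alone, possibly near baseline, despite identical catalysis. This would look like enzyme enhancement but mainly reflect chemical trapping of histamine. Add a histamine plus PLP arm without enzyme, incubated for the same hour, and compare it with a freshly mixed one. Greater inhibition after incubation would support trapping, while testing PLP against carbachol would reveal any general suppression of the muscle.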